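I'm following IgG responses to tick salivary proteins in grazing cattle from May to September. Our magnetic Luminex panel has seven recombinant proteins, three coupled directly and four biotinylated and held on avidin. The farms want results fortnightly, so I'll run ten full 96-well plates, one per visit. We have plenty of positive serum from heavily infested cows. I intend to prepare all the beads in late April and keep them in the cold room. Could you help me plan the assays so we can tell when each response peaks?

Make the single batch, but store it at −80°C in portions that you thaw only once. Over weeks in the cold room, less stable proteins can change on the beads, and your four biotinylated antigens are the likeliest to do so. Some signals may climb while others sink, which could imitate or hide a seasonal peak. A single correction factor per plate cannot undo that.

1. Finish coupling, antigen loading and blocking. Suspend each region in PBS, pH 7.4, containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You do not need glycerol.
2. Count the beads. Allow 500 per region per well, with the aim of reading at least 30. With 25% excess, each tube needs 96 × 500 × 1.25 = 60,000 beads. Fourteen tubes per region cover ten visits, two spares and two for testing.
3. Freeze them that same day, shielded from light, leaving one tube per region at 4°C.
4. After 24 hours, thaw a set and run it beside the chilled set on triplicate dilutions of cattle serum reactive to all seven proteins. The curves should overlap. The coefficient of variation between conditions, 100 × standard deviation / mean, should generally be under 10% and resemble that of replicates. Any protein that fails should be coupled fresh in smaller batches.
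5. After each farm visit, thaw one tube per region, resuspend and pool. Do not refreeze leftovers, since repeated cycles are untested.
6. Put freshly thawed control serum on every plate and chart each antigen within its linear range. Follow up movement in either direction, and test any replacement beads alongside the current batch.

Your season fits the working limit of six months frozen, compared with one month refrigerated. Those limits reflect one laboratory's practice, and the freezing evidence is short-term and concerns viral antigens, so steps 4 and 6 are your check that tick proteins behave as well.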